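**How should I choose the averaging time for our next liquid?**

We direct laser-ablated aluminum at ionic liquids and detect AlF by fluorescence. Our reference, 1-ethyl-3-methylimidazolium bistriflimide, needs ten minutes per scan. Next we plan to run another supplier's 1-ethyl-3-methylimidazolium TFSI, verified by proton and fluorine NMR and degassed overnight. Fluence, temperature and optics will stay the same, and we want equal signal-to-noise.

**Best answer**

Purity is the usual concern with a new supplier, but your NMR and degassing cover the routine checks.

More interesting is whether one sample's benchmark can serve for another. A borrowed number misleads when the newcomer differs in a property that the number silently assumes. A chamber setting that gives one mouse strain a fever-range temperature, for instance, overheats another.

For AlF, the dangerous difference is the anion. Triflate gives a tenth or less of bistriflimide's yield even with similar simulated fluorine exposure, while tetrafluoroborate roughly matches it with far less. Each anion therefore needs its own measured response.

You already have yours, because TFSI is another name for bistriflimide. Your cation and conditions are unchanged too, so the benchmark applies directly. Average for ten minutes per scan, as usual.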